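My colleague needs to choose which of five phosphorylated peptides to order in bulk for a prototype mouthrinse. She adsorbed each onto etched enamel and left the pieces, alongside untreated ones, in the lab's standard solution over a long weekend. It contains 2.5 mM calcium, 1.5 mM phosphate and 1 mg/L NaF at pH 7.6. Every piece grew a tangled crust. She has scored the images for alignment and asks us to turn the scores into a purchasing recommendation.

Such crusts can come from two sources: growth directed by the surface, and mineral that precipitates unaided. In a solution this supersaturated, the second probably dominates despite the fluoride, so ranking these scores could discard her best peptide. Hold the order. She should rescreen in artificial saliva, refreshed daily for roughly six days, including untreated and unmodified-peptide controls. Saliva recipes vary, so she must verify that those controls gain little mineral. Then shortlist peptides giving aligned crystals continuous with the enamel, and buy the one that restores the most hardness.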